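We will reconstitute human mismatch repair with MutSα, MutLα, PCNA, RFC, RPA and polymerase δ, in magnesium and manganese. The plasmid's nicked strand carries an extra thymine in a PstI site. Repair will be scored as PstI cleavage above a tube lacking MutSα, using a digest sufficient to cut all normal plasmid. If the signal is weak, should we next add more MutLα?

Incomplete digestion is the usual worry, but your digest is sufficient. My concern is that fragment size alone identifies your product, in a mixture containing another DNA-cutting activity. Whatever travels with an expected product gets counted as that product. On sucrose gradients, dense clusters of synuclein protein can settle with its mature fibrils and inflate the fibril estimate.

Your extra passenger could be unrepaired DNA. PstI nicks the insertion-free strand of this site, and in yeast reactions an Mlh1-Pms1 nick within about five nucleotides on the other strand usually completes the break. I suspect that human MutLα does likewise, so adding more might raise the signal without improving repair. Omitting MutSα should remove those nicks and conceal the problem.

Try a tube lacking only polymerase first, with MutSα and all the nicking machinery retained. Any cleavage due to nicking should vanish with endonuclease-dead MutLα. Subtract the no-polymerase percentage as an approximate background, and report both raw values.

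Drop the planned subtraction. Yeast Msh2-Msh6 restrains strand displacement by polymerase δ, so its omission can overstate background, although human MutSα may differ. Test mispair dependence with a mispair-binding-defective MutSα equivalent to yeast Msh2-Msh6(F337A).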